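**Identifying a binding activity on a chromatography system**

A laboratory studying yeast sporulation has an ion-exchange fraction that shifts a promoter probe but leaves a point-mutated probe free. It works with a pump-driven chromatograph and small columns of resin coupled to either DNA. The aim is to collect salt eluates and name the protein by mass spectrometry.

Columns share the weakness of beads. Run side by side, both collect a mass of nonspecific proteins, and the mutant column retains some factor. Subtracting one list from the other can therefore erase the target.

Use four equally loaded columns instead. Equilibrate the sample in gel-shift buffer with titrated poly(dI-dC), and load slowly in the cold. Pass half through a mutant column and apply its **flow-through to a fresh wild-type column**. Pass the remainder through a wild-type column and apply its **flow-through to a fresh mutant column**. The upstream columns strip sticky proteins from both streams and withdraw the factor from the control stream.

Wash and salt-elute the downstream columns identically. Analyze the active fraction beside its matching control, rank by spectral counts and distinct peptides, and test the leaders individually and in combination.

Experience with this arrangement is slight and comes from beads, so assay the first flow-throughs. Activity should pass through mutant resin and be largely retained by wild-type resin. A factor that binds mutant resin substantially, or decays over two passages, needs another approach.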